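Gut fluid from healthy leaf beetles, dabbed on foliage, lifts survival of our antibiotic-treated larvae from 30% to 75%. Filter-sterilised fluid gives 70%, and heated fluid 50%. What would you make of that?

Most of the rescue probably comes from something soluble, with no need for live microbes, since filtering barely changes it. Heating halves the benefit, which suggests a protein, plausibly a symbiont-derived digestive enzyme such as pectinase, plus a heat-stable contribution such as amino acids, vitamins or the denatured protein itself. If your larvae struggle to open plant cells, even a little protein on the leaf surface may help as food. Incomplete inactivation could also explain the remainder, and you'd want to check that 50% really differs from 30% and 70% across replicates.

Next I'd split the filtrate on a 10 kDa spin filter and feed each fraction alone and recombined, at the original concentration. Enzymes and other proteins should stay in the retained fraction, while small nutrients pass through. Also feed heated retained fraction and BSA at the same protein mass, since similar partial rescue by both would point to nutrition. Assay pectinase and cellulase before and after heating, and include fluid from antibiotic-treated beetles to see whether the factor depends on the microbes.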